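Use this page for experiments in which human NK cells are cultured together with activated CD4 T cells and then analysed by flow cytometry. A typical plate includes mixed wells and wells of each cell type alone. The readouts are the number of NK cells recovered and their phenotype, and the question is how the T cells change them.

These samples come from days of cell contact, during which NK cells can acquire CD3 and, apparently, some CD4. A CD3-negative gate therefore loses real NK cells, probably including helped ones.

1. Dye-label NK cells before mixing, so that identity does not depend on transferable markers.
2. Select live, dye-positive singlets. Without dye, use CD56 plus NKp46 or CD16, because CD56 alone admits T cells.
3. Keep CD3-dim and CD4-dim cells, rejecting only those as bright as neighbouring T cells.
4. Check doubtful events by microscopy, as the evidence is limited.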